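Blotting purified plant peroxisomes is meant to show whether an engineered protein gets into these organelles. Yet a tagged protein can deliver its RNA cargo efficiently and barely register, possibly because the tag hastens its destruction or export.

Immunologists meet the reverse problem. A mouse lymph node can contain more responding T cells when regulatory cells are suppressing the response, probably because the responders are kept from leaving. In both cases, how much is found depends on how long it stays.

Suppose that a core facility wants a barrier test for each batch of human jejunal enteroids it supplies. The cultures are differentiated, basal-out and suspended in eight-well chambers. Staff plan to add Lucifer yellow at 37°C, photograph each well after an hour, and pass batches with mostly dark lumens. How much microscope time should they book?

That booking assumes one picture can reveal traffic. But a sealed lumen may hoard dye as the node holds cells, while an open one, like the peroxisome, shows little of what it received. Such enteroids can actively accumulate Lucifer yellow, probably through the inward-facing pump BCRP. The facility could discard its soundest batches for being bright.

Experience varies between laboratories, so the first session should establish whether, and how quickly, these cultures load. If they do, book about two and a half hours plus handling for a retention test. Allow 30 minutes to load 100 µM dye at 37°C, 90 to follow about 40 enteroids in calcium-containing medium, and 30 after adding enough EDTA to exceed the divalent cations. Pass enteroids that retain dye and then release it, using a cutoff that separates untreated from EDTA-treated readings.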